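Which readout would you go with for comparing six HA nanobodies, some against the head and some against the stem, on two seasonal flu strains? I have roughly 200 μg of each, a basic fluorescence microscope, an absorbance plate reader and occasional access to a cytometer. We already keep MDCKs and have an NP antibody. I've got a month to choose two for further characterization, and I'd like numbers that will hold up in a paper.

I'd use microneutralization with an NP ELISA readout on your plate reader. It is objective, widely accepted and detects both head and stem neutralizers, whereas hemagglutination inhibition misses stem binders.

Preincubate 100 TCID50 with nanobody for an hour, add MDCKs and leave the nanobody in for 18 to 20 hours. Fix with cold 80% acetone and detect NP using HRP and TMB. Eight threefold dilutions from 50 μg/ml, in duplicate with 100 μl mixtures, cost about 90 μg each for three independent runs on both strains.

Spend week one titrating virus and NP antibody. Include virus-only, cell-only, irrelevant nanobody and positive controls, and report molar IC50s with confidence intervals.

If the signal is weak, count fluorescent foci instead. Keep nanobody in the overlay too, since stem binders may act largely by limiting spread and could look falsely weak if washed out. Before discarding a weak stem binder, consider an Fc fusion, which often improves potency.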